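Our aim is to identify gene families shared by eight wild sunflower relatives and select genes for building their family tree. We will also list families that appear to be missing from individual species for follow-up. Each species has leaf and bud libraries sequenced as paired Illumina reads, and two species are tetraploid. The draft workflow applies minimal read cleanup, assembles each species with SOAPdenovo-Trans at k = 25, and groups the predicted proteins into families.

A quick run of this workflow could report genes as missing when they had merely failed to assemble, and leave far fewer shared genes for the tree. Minimal trimming can reduce BUSCO recovery by roughly half in SOAPdenovo-Trans at k = 25, even though it slightly improves Trinity and Trans-ABySS assemblies. Protein grouping will therefore wait for the following steps.

1. We will select the assembler first, with Trinity as the default. Using one diploid and one tetraploid, we will compare it with SOAPdenovo-Trans at k = 21 and with multiple k-mers. On strictly filtered reads these can be equally or more complete, although multiple k-mers may yield less contiguous, less accurate transcripts.

2. Raw reads will be corrected with Rcorrector. Uncorrected copies will be kept for variant analysis, because correction may blur gene copies in the tetraploids.

3. Reads for SOAPdenovo-Trans will also receive Trimmomatic adapter clipping followed by SLIDINGWINDOW:4:15 and MINLEN:30. This is the main safeguard, and it stands even if only about three quarters of the reads survive. Reads for Trinity will be trimmed lightly.

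4. Within each species, leaf and bud libraries will be assembled both pooled and separately, with the separate results merged and clustered. Complete and duplicated BUSCO counts will determine the route, since redundancy also confuses gene families.

5. Support for these trimming settings is limited, so we will compare light and strict trimming on identical libraries by BUSCO recovery, open reading frame content and mapping rate. Uniformly low values, especially with increased GC content, will trigger adapter checks and stricter trimming before any resequencing.

We will then group proteins and select genes for the tree. Each apparent absence will be reported as undetected in these tissues, alongside that species' BUSCO score.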